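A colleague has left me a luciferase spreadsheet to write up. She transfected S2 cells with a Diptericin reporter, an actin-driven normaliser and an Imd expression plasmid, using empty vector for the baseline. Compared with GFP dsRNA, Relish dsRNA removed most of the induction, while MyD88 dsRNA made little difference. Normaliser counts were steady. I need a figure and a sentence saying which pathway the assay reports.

A rushed write-up could wrongly call this ambiguous on the grounds that Relish also supports Toll responses. That concern belongs to Spätzle-induced Drosomycin reporters in S2 cells, where Relish and Dorsal can both be required. Labs disagree about it, and I would check with upstream knockdowns if we ran that assay.

Here, Imd itself is driving Diptericin, so the ordinary interpretation stands. I will plot each reporter-to-normaliser ratio as a percentage of induced GFP, show the empty-vector baseline, and write that the assay reports Relish-dependent Imd signalling.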